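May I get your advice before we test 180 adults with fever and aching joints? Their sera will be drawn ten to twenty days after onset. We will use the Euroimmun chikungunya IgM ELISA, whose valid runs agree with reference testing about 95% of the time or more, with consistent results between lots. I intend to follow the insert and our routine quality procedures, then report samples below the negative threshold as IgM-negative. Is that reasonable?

Yes, it is. Valid runs become misleading when a kit's controls pass while its patient wells fail. That occurs in faulty lots of the original Abcam chikungunya kit, where the detection antibody is weak and the controls give signal without it. Some other kits also miss most positives despite passing their checks.

You are using the Euroimmun assay, and the agreement you describe answers that concern. Its valid runs track reference results and do so across lots, which is the very thing those kits fail to deliver. You have no reason to start leaving out reagents or exchanging them between boxes.

Dilute and incubate the sera as directed, and confirm that the calibrator and controls are within their limits. Repeat any invalid plate. Score each sample by the insert's thresholds, and handle borderline values as it instructs. A known positive serum takes only a few wells and belongs in routine quality control here as with any kit.

Go ahead with the 180 sera, and report the negatives from valid runs as IgM-negative.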